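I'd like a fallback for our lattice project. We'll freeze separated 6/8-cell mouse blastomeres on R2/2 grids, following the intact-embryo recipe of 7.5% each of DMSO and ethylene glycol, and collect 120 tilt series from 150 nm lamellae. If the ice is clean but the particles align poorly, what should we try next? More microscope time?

Before booking any, look at what you borrowed from a larger sample. A dose that prevents a visible failure is seldom questioned once it works, since success looks identical however far you exceed the requirement. Its side effects keep growing, though.

Clean ice shows only that you had enough cryoprotectant. A 35 µm cell needs much less than an 80 µm embryo, and the remainder weakens protein contrast. That would probably contribute to poor alignment, so another session would buy more of the same faint particles.

Titrate downward first. Expect reliable vitrification at 2.33% of each, and incomplete vitrification at 1.75%. Incubate for 3 minutes in KSOM with 1.75% of each, follow with 3 minutes at 2.33%, and plunge well-separated cells. Include final doses a little above and below, and use the weakest that gives vitreous lamellae reliably.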